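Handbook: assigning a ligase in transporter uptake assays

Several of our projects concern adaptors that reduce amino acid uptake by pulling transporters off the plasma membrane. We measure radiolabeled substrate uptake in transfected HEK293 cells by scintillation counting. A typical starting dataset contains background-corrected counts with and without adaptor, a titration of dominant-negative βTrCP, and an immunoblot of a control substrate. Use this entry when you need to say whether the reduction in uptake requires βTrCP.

Uptake can remain fully suppressed at every dose of F-box-deleted βTrCP even when suppression requires βTrCP and the control substrate is rescued. A control validates the construct only for its own substrate and readout. Evidence for this failure comes from few settings, so use the following steps to find out whether it affects yours.

1. Divide counts without adaptor by counts with adaptor for each treatment and line. Matched baselines matter because the construct alone can depress a readout. A ratio of one means no suppression.

2. Try MLN4924 and dominant-negative Cullin1. Relief by both points to an SCF ligase and justifies the cell engineering.

3. Disrupt βTrCP1 and βTrCP2 together by CRISPR. This is the decisive step, since a remaining paralog or an incomplete knockdown can sustain activity. βTrCP2 loss may slow growth. If early cuts yield no clones, target the WD40 repeats, allowing for possible residual function.

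4. Sequence every allele and subclone mixed PCR products. These cells can have extra gene copies, and antibodies may mislead.

5. Make a separate stable add-back for each paralog. This controls for clonal and off-target effects and reveals any preference. A required ligase gives a ratio that drops toward one on knockout and recovers, sometimes beyond the parental value, with the relevant paralog.

6. Assay the wild-type adaptor beside its ligase-binding mutant throughout. They should converge in the knockout and separate after add-back. Shared residual activity suggests a ligase-independent route. If they never converge, check other binding partners, because one mutation can break several interactions.

7. Include a dependent target and an insensitive one, vary transporter expression, and blot total transporter. Abundance can alter apparent dependence, and restored protein may not transport anything.

8. Change candidates only if suppression survives in a verified knockout where the dependent control recovers. If βTrCP proves necessary, report a genetic requirement, since uptake cannot demonstrate direct ubiquitination.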